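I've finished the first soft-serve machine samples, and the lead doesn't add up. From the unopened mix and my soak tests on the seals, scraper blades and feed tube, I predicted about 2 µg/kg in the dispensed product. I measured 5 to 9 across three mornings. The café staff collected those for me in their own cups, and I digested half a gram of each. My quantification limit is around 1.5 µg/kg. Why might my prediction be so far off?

My best bet is lead introduced during sampling or digestion, so rule that out before blaming the machine. In half a gram, your excess is only 1.5 to 3.5 ng.

1. The cups or handling may have contaminated the samples. Glazed or decorated cups are particular suspects, but dust or a spoon could do it. Collect directly into acid-washed polypropylene tubes yourself, and leave some unopened mix in a café cup for the usual holding time.

2. The digestion may be adding lead or biasing the result. You are only three to six times above your quantification limit, so check that it comes from full digestion blanks and includes the dilution. Run three blanks, a spiked sample and a low-level milk reference material. If the blanks are high or erratic, clean the vessels and use fresh acid.

3. The machine may contain a source you haven't tested. The hopper, cylinder, pump and dispensing valve all count, especially any brass fitting or soldered repair. Soak suspect parts separately and replace any that release lead. Check the rinse water and any water used to make up the mix too.

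4. Your soaks may underestimate real use. If you used only acid, repeat them in 50% ethanol, the usual dairy simulant, and predict from the higher result, since some elastomers release far more lead into it. Soaks also miss abrasion, sanitiser exposure and overnight standing in a small volume. Recheck the area and volume scaling, then test worn parts in mix for the real residence time, as it may behave differently from either simulant.

One visit should separate these. Collect unopened mix, hopper mix, the first draw and a later draw in your own tubes, along with the cup control, and digest them in duplicate in one batch. Melt and mix each thoroughly before weighing.

If only the cup control is high, it is the cups. High hopper mix points to preparation or the hopper, while a high first draw that then falls suggests overnight leaching or rinse residue. If both draws stay high, look for wear or continuing leaching. If everything is near 2, repeat on two more mornings before setting the original results aside.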